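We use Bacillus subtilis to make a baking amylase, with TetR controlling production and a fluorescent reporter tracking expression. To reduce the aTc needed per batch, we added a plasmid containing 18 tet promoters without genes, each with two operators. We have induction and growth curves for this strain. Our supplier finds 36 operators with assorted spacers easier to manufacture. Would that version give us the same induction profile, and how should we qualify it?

Plan for the supplier's version to remove more TetR from circulation, despite the identical operator count. In E. coli, bare operators separated by spacers compete for TetR better than operators in complete promoters, even without downstream genes. If that carries over, you will need less aTc, but you will also make more amylase before induction and get a smaller fold increase.

This is a starting expectation for Bacillus, because the bacterial evidence comes from a single host. Transcription initiation may weaken repressor binding, but spacing is another possible cause. Test both architectures as follows.

1. Request 6, 12, 24 and 36 bare operators, since a shorter array is the likeliest match to your existing strain. Specify varied 10–30 bp spacers, a downstream terminator and no elements recognized by your host's sigma factors.
2. Put 3, 6, 12 and 18 promoters on the same backbone for comparison. Multiply repeats by operators per repeat and by plasmid copy number in Bacillus to obtain sites per cell.
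3. Include a strain with the backbone alone, so that vector effects on growth and expression are not credited to the array.
4. Measure induction in production medium, from no aTc to saturation. Extend the low end, where the bare arrays may already be switching on.
5. Describe each curve with f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), in which I is inducer concentration, αk is basal output, k is the inducible span, K is the midpoint and n is steepness. Disregard K when the response is nearly flat.
6. Chart K, basal output and fold induction against sites per cell for both designs. Estimate relative potency from counts with matching effects, and adopt the shortest array that saves enough aTc without excessive early production.
7. Passage that strain for the length of a production run, verify array size by restriction digest, and use cytometry to check that expression is acceptably uniform.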